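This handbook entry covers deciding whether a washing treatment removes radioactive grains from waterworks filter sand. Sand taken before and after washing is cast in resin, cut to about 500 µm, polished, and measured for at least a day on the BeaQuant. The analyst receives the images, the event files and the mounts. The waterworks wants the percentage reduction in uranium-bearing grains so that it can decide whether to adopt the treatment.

The images are built from electrical pulses in a gas under high voltage. Decays cause pulses, but so can dust and surface air pockets, probably by discharging. Pockets produce weak spots mainly in mounts thicker than about 100 µm. Because castings trap different amounts of air, raw spot totals can exaggerate or conceal the effect of washing.

1. Retrieve the event times for every spot in both groups. Brightness and energy are unreliable guides to authenticity, and sliding a mount moves its pockets along with its grains.

2. Cut each acquisition into about 25 equal periods and graph the fraction of each spot's counts per period. Retain the early hours, because a pocket can look steady later.

3. Sort the graphs, since this determines what gets counted. Long-lived grains stay level. Pockets tend to strengthen for some 4–10 hours and then settle. Dust and electronic faults tend to weaken, and either artifact type may fluctuate. Short-lived nuclides also weaken, but follow their half-lives. These timings rest on limited evidence, so check them on a blank casting containing bubbles.

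4. Compute χ² = Σ(n − m)²/m from the raw counts n and their mean m, because faint spots vary considerably by chance. Join periods until m exceeds five, and compare with chi-square on one fewer degree of freedom than periods. Leave sparse, flat spots unresolved.

5. Superimpose an electron micrograph, because a void beneath a rising signal strongly supports an artifact. Map elements at steady spots, remembering that mapping can miss real sources.

6. Where doubt persists, polish below 100 µm, blow off dust and rerun. This suppresses artifacts, although it also removes grains.

7. Calculate the reduction as 100 × (1 − after/before), using steady sources per unit area of exposed sand. Repeat with unresolved spots included to see whether the decision changes. Report all three categories and the thickness, noting that uranium alphas sample only the outer 20 µm or so.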